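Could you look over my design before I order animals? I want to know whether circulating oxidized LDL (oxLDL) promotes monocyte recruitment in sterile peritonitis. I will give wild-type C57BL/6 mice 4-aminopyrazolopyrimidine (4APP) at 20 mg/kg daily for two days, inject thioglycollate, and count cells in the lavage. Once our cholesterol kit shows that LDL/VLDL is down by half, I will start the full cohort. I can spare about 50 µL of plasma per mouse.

Change your criterion for starting the cohort to a fall in oxLDL per mL of plasma. As fractions of vehicle, total oxLDL ≈ LDL concentration × oxidation per unit of LDL. Your regimen can halve LDL while the remainder becomes nearly twice as oxidized, leaving exposure close to 100%. Unchanged monocyte counts would then tell you nothing about oxLDL. Run this pilot first.

1. Draw blood straight into EDTA with an antioxidant such as BHT. Use your kit only to show that 4APP acted.
2. Dot blot equal plasma volumes with E06, which recognizes oxidized phospholipids, and with an antibody to apolipoprotein B (apoB). Put native and oxidized LDL standards on every membrane.
3. Decide from the E06 signal per volume. This step matters most. Set the required drop from your replicate precision and the scatter among vehicle mice. List E06/apoB separately, since it can climb while the total stays flat.
4. Isolate LDL by gel filtration, pooling your small samples within groups. Measure lipid hydroperoxides or 8-isoprostane at matched protein concentrations. Multiply relative oxidation by relative LDL concentration and compare the product with the blot.
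5. If oxLDL holds steady, reduce oxidation too. Mice lacking the oxidase Nox2 have less oxLDL, though some remains, and 4APP can lower oxLDL-dependent activity in their serum. Give each genotype its own vehicle group, because Nox2 loss itself alters inflammation, and verify depletion again.
6. If recruitment changes, add back oxLDL or native LDL at equal apoB. Only the oxidized preparation should restore it. Test every native batch, as preparation and storage can oxidize it.

Evidence for this offset is thin, partly indirect, and confined to brief dosing in your strain, and its cause is unknown. Your pilot will show whether it holds during peritonitis. Repeat it if you extend dosing, use hyperlipidemic mice, or switch to a drug that speeds LDL clearance.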